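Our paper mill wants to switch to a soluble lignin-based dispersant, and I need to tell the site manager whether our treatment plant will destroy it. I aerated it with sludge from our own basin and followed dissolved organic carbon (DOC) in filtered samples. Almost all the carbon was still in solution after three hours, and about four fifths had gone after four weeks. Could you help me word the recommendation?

Don't promise destruction yet. Fragments formed after your three-hour sample may stick to sludge, lowering DOC without being mineralized.

Measure oxygen uptake and DOC together in sealed bottles with pressure sensors and CO₂ traps, alongside sludge-only blanks. Use 100–500 mg/L solids, at 2.5–4 mg per mg test carbon, for 28 days. Since lignin's formula is uncertain, percentage biodegradation is 100 × (test uptake − blank uptake)/measured chemical oxygen demand of the dose. Base your recommendation on that figure. Below 60%, and far below DOC removal, it suggests the carbon has largely just moved.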